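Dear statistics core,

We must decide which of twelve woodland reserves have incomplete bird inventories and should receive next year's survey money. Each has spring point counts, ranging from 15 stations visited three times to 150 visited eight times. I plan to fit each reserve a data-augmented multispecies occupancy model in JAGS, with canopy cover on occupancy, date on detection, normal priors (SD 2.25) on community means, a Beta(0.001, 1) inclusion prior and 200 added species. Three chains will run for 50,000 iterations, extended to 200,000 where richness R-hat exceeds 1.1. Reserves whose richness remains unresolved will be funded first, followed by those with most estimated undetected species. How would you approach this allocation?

I first want to know whether the priors could drive this allocation. An SD of 2.25 on the logit scale is broad without being extreme, and the inclusion prior discourages runaway richness estimates. Two hundred added species should be ample for a temperate woodland. I see little reason to alter those choices.

The birds concern me more. Occupancy models assume a community that stays put between visits, whereas spring woodland also holds passage migrants and wanderers. A bird passing through once looks like a rare, elusive resident, from which the model infers that similar species were missed. Date on detection absorbs seasonal changes in singing, but cannot reliably separate those cases. The augmented total also describes a wider species pool, which a small, thoroughly covered reserve may never contain. A stopover wood could therefore look incomplete despite an excellent breeding list.

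Then I ask what unresolved richness means. If it means R-hat remains above 1.1, the rule treats the sampler's behavior as evidence about the inventory. Sparse data can certainly cause poor mixing, but so can large datasets. In the usual JAGS formulation, an added species can switch off only when its occupancy states are zero at every station, which may happen rarely with 150 stations. Meanwhile, a 15-station reserve can converge comfortably on a very wide posterior. Longer chains help, but your best-surveyed reserves could still jump the queue.

I would keep the model and make two changes. First, restrict it to plausible breeders, using criteria fixed beforehand. Second, rank reserves by the predicted number of new species that an affordable survey within their boundaries would detect, with uncertainty shown. Unconverged fits would be repaired before ranking, for example by summing out the latent states, and would earn no priority. I am confident the convergence rule risks misdirecting money, but less sure how much migrants matter at your sites.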